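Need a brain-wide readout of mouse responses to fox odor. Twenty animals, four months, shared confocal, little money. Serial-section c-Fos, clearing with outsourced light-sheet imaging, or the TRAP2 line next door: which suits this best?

Serial-section c-Fos suits this best, because it's cheap, fits four months and leaves spare tissue if staining fails.

1. Spend three weeks piloting the dose and antibody on four mice. Keep eight for fox odor and eight for a control odor such as butyric acid, or a blank if you want all odor responses.
2. Habituate mice for three days, expose them for 20 to 30 minutes and perfuse 90 minutes after onset. Run controls first or in a separate room, since fox odor lingers. If you use TMT, keep the dose low because it's also an irritant.
3. Cut 40 µm sections and stain every fourth, mixing groups within batches. Allow five weeks, and keep the olfactory bulbs and amygdalopiriform transition area.
4. Image on a slide scanner or tiling widefield microscope, saving the confocal for close-ups. Leave six weeks for atlas registration and counting in ABBA and QuPath, both free.

Clearing is better if you need continuous 3D coverage and can get a subsidized rate including analysis, but twenty outsourced brains usually cost thousands. TRAP2 earns its place when you want to manipulate the responsive cells later or compare two exposures in one mouse. Here, reporter crosses and tamoxifen optimization could consume your four months, and you'd still have to section.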